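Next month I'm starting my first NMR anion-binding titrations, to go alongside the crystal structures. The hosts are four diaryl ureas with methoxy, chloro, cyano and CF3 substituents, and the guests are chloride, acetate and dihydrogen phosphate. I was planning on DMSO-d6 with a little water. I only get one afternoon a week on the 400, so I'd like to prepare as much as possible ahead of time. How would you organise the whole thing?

I would run each of the twelve pairs as a single-tube titration, adding guest dissolved in host solution so that the host concentration stays constant. Allow about 90 minutes each, or two to three per afternoon, and budget eight to ten weeks with repeats. With an autosampler, premixed tubes for each point save hands-on time but use more solvent.

Make one batch of DMSO-d6 with 0.5% water and keep it tightly sealed. Dry the tetrabutylammonium salts under vacuum and store them in a desiccator. The day before, prepare 2 mL of 2 mM host per titration, put 0.5 mL in the tube, and use 1 mL to make 100 mM guest. To work further ahead, weigh out the hosts and store them dry. Over weeks in wet solvent with a basic anion, a CF3 para to an NH may hydrolyse to CO2H. That may not happen in your DMSO, but check any old mixture by fluorine NMR before use.

Print an addition table of about 15 points, closely spaced up to two equivalents and extending to ten. Chloride binds weakly, so use 500 mM stock and continue to about 100 equivalents. Spend the first afternoon on the methoxy host with chloride and the cyano host with acetate, which should bracket your affinities.

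Follow both NH and aromatic signals at 298 K and fit them together in BindFit, starting with a 1:1 model. Check the residuals, especially for phosphate, which often behaves less simply. A vanishing NH with a colour change suggests deprotonation, which you can check against a hydroxide addition. For constants above roughly 10,000 per molar, switch to UV-visible titration.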